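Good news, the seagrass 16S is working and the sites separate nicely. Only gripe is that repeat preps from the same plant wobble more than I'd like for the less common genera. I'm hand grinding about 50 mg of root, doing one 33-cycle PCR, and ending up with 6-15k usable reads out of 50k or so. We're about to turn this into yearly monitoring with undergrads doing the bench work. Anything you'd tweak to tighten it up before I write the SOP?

I'd go after the lost reads first, since rare genera are noisy at that depth. If most are chloroplast and mitochondrial, pilot chloroplast-avoiding 799F/1193R primers and gel-purify the bacterial band. Success varies by plant, so check the reads, then block any persistent organelle with 3′ C3-spacer oligos or PNA clamps (0.5 to 1 µM PNA), checking the match to your seagrass and for lost taxa. New primers shift profiles, so to keep existing data comparable, just add blockers to your current pair. If reads are lost at filtering or merging, fix the trimming or primer dimers.

For undergrads, replace hand grinding with timed bead beating. Homogenize several roots together, then take 50 mg, because colonization is patchy. Try 28 to 30 cycles and pool three PCRs.

Before fixing the SOP, compare repeat extractions with repeat PCRs of one extract. If only the extractions disagree, focus on homogenizing. If the PCRs do too, use more template, or dilute it if inhibited. Include a blank and an aliquot of one frozen root powder in every batch to catch drift between students and years.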